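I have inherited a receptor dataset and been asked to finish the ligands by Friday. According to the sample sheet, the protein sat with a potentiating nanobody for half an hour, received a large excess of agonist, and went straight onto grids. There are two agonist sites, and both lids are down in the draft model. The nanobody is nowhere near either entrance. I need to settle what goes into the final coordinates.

My instinct is to fill both sites, but the nanobody got there first. It could have pulled a lid shut from a distance before agonist entered, so closure tells me little about contents. I'll trace each subunit it touches, even glancingly, to the lid that subunit carries, and mark that pocket as possibly vacant. Then I'll judge it against the untouched site in an unsymmetrized map, at equal threshold and comparable resolution. The precedent is slim, so I'll request agonist-first grids to see whether any missing density returns.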